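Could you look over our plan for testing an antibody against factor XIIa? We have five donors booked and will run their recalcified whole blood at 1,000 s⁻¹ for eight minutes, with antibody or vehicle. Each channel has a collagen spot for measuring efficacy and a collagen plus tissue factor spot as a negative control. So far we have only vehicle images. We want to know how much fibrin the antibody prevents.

Make the tissue factor (TF) spot your main efficacy surface. Collagen alone barely clots in eight minutes, so it could make a good antibody look weak. Fibrin on immobilised TF can still depend partly on factor XIIa, and a drop there does not by itself mean an off-target effect.

1. Overlay the downstream collagen spot with about 500 pM TF, and titrate until vehicle fibrin builds mainly between minutes four and eight.
2. For each donor, run vehicle, antibody, corn trypsin inhibitor (CTI, 40 µg/mL at collection), inactivated factor VIIa (1 µM), and the last two combined.
3. Image every two minutes, with the fibrin threshold above platelet-bound fibrinogen.
4. Subtract antibody coverage from vehicle coverage on each surface. Compare these absolute drops within donors, and show both baselines.

Support for this is limited and varies between labs, so verify it in your chamber. TF should speed fibrin formation, inactivated factor VIIa should suppress it, and the combined blockers should beat either alone. If CTI has no effect, adjust TF before judging the antibody.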